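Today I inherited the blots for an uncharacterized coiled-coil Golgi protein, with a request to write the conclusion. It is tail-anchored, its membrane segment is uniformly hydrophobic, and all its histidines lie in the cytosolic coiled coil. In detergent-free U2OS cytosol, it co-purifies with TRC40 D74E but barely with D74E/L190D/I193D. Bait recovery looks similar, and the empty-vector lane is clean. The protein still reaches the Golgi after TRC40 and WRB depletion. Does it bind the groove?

A Golgi coiled-coil protein makes me think of golgin-84, CASP and giantin, which remain bound to the aspartate mutant. Their shared clue, however, is a histidine in the middle of the transmembrane segment. When that is present, retention cannot exclude groove binding, and a lysine version of the mutant is needed to interpret it.

This protein's histidines are all outside the anchor, and its binding falls. I can read the mutant as an ordinary loss-of-binding control without ordering another construct.

I will measure the bands on unsaturated exposures, divide client by bait, and express the mutant's ratio relative to D74E for each replicate. I will also check the inputs to make sure the protein was equally available. If the drop holds, I will write that the data support binding in the hydrophobic groove.

Normal localization after depletion does not weaken that conclusion. Sec61β also reaches its destination without the pathway, yet needs the groove to be trapped. I will mention a likely backup route and avoid claiming that co-purification proves a targeting intermediate.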